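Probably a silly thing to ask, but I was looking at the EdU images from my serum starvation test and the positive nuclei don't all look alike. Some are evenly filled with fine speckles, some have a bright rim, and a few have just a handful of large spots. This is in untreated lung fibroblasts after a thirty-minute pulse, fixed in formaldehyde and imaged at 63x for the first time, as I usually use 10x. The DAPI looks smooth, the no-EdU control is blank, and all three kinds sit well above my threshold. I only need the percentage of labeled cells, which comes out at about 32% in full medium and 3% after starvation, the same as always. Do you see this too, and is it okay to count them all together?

Yes, count them all together. These are the normal replication patterns of S phase, which you can now resolve at 63x. Fine, even speckles mark early S, when open chromatin replicates. The bright rim, often with rings around nucleoli, marks mid S, and the few large spots are heterochromatin replicating in late S.

A thirty-minute pulse catches unsynchronized cells at each stage, so a mixture is expected. With a blank control, all three patterns above threshold and your usual drop from 32% to 3%, nothing needs changing, and 10x is fine for counting.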